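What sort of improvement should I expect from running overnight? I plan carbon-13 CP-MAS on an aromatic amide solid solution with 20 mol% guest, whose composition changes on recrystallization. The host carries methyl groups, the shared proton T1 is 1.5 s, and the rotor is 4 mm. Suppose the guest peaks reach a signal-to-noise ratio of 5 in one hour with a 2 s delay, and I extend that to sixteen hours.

Weak peaks in a solid that can't be regrown do raise the question of how fast you can repeat the scan. If magnetization takes many minutes to return, a night yields only dozens of scans and minor components stay hidden. Amides with a T1 above 1000 s can be rescued by dry ball-milling with about 1.6 mol% anhydrous CuCl2, which can cut it to around a second.

That problem requires slow relaxation, and yours is already fast, as is common with rotating methyl groups. Your 2 s delay is almost exactly the optimum of 1.3 times T1. Sixteen hours gives 28,800 scans and four times the one-hour signal-to-noise, so expect about 20. Pack the powder as it is and run with those settings.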